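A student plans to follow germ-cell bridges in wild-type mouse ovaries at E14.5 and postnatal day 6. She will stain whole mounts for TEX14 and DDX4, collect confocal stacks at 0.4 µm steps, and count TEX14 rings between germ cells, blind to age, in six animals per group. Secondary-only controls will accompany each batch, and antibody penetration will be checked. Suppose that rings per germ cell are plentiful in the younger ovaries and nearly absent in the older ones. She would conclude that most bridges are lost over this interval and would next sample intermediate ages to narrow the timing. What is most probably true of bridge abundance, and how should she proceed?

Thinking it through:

Counting TEX14 rings assumes that the marker tracks the physical bridge. That is well founded in fetal germ-cell cysts, so the question is whether bridges could persist at day 6 after losing TEX14. The anatomy makes this unlikely on any large scale. By then most mouse oocytes are individually wrapped in granulosa cells, leaving little opportunity for connections between them. A few residual nests could retain unlabeled bridges, but hardly enough to reverse the result.

Could she simply be missing rings in the older tissue? Larger ovaries are harder to stain and image, but she is checking penetration, and the abundant primordial follicles lie near the surface. Bridges are around a micrometer across, so 0.4 µm steps should detect them even when an unfavorable orientation makes them look like spots or bars. DDX4 labels germ cells at both ages. Oocyte size will probably reveal the age despite blinding, although scoring bias is unlikely to turn plentiful into nearly absent.

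The denominator also changes, because many germ cells die during this interval. Fewer cells combined with fewer rings per cell would mean an even steeper fall in total bridges. Her counts won't distinguish bridges severed between surviving cells from bridges that vanish with dying cells, but her conclusion doesn't depend on that distinction. Six animals per group should be ample for such a large difference.

I am confident that the straightforward reading is right and that most bridges really are gone by postnatal day 6, as expected from cyst breakdown and follicle assembly. She should go ahead with the intermediate ages using the same protocol. E16.5, E18.5, the day of birth, and postnatal days 2 and 4 would bracket the decline well.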